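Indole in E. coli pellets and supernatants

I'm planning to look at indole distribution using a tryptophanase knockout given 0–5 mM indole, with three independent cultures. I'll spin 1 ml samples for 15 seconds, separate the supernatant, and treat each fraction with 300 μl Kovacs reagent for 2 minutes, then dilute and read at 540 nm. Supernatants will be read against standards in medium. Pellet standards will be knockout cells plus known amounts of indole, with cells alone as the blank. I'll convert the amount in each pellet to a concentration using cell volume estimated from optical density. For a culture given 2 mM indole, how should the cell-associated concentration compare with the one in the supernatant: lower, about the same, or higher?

Your knockout cannot make indole, and indole crosses membranes rapidly without a transporter, so its free concentration in cell water should approach that in the medium. The pellet assay, however, also counts indole dissolved in membranes or bound to proteins. Indole favours lipid over water by roughly a hundredfold, so even a few percent of cell volume as lipid raises the whole-cell average severalfold. Your quick spin without washing should preserve this.

Could lysed cells give enough extra Kovacs colour to fake that enrichment? They would have to contribute a signal comparable to the indole itself. Protein tryptophan reacts poorly under these brief conditions, your cells-only blank subtracts that background, and your cell-containing standards account for effects on colour yield. With matched cell amounts, this is unlikely to mislead you.

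Medium left with the pellet also contributes indole. A millilitre of culture contains only roughly one to a few microlitres of cells, so each equal volume of leftover liquid adds about 2 mM to the apparent concentration. Removing the supernatant thoroughly keeps this below the expected partitioning signal, so it affects the exact ratio more than the direction.

Expect the cell-associated concentration to be higher, roughly severalfold to tenfold or somewhat more, while the supernatant stays near 2 mM because the cells occupy so little volume. Report it as total cell-associated indole, much of it in membranes, since free cytoplasmic indole should still be about 2 mM.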